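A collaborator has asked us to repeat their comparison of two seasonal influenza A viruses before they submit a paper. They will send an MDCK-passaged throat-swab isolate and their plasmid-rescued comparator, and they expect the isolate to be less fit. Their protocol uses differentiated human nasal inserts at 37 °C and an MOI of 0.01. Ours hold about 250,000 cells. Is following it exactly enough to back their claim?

No, because you could reproduce their curves and still be wrong about fitness. A passaged isolate can come second at 0.01 and 0.1 in these cultures, then run even with the rescued virus at 0.001.

Keep their dose and add one on either side. Confirm your cell count, then give 250, 2,500 or 25,000 TCID50 per insert, with three inserts for each virus and dose. Judge fitness from the 250 group, and stack each virus's curves on one graph to see whether more input flattens them.

If the isolate only struggles with the bigger inocula, my money is on the stock, and my first suspect would be defective interfering particles. To settle the bet on the stock, get an independently made, sequence-matched lot and run it against theirs at 0.001 and 0.01, in triplicate. If theirs lags only at 0.01, they should change lots or work at 0.001, and test for defective genomes before blaming those.

Tell them you will run all three doses, and back the claim as written if the gap survives at 0.001.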